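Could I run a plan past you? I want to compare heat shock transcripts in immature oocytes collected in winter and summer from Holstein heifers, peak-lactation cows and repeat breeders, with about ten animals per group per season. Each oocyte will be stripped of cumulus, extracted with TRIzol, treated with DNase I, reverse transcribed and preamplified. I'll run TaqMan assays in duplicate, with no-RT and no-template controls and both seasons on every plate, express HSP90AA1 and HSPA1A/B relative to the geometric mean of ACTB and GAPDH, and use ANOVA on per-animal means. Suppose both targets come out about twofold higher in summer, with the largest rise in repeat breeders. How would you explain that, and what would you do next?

My first thought is heat stress, with repeat breeders suffering most. But a fully grown immature oocyte transcribes very little and has a limited heat shock response. Its RNA is mostly a store laid down over weeks of growth, so a seasonal difference would chiefly reflect what was deposited or has survived.

That makes me look at the denominator. ACTB and GAPDH belong to the same store, and an oocyte that grew under heat or metabolic stress could easily accumulate less of them or degrade them sooner. Their geometric mean need only halve, a shift of one cycle, to produce your entire result with no change in either target. That is a plausible size for oocytes of differing quality, and a larger loss in repeat breeders would explain the group pattern too. Averaging two references doesn't help if they fall together, and neither does balancing the plates.

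The similar rise in both targets adds to my suspicion. HSPA1A/B is usually much more heat-inducible than HSP90AA1, so I would expect induction to move them unequally, whereas a falling denominator moves them equally. This isn't proof, because heat shock transcripts could really accumulate during growth, but the ratios cannot separate these explanations.

I would therefore report only that heat shock transcripts are higher relative to ACTB and GAPDH, and would not yet call it upregulation. Since each sample is one oocyte, I would first inspect the raw Cts by season and group. References about a cycle later in summer with steady targets would point to reference loss, while earlier targets with steady references would support a real increase. To separate this from variable recovery, I would add a fixed amount of foreign RNA to each oocyte in TRIzol, express all four transcripts per oocyte against it, and test further references such as SDHA and YWHAZ. Only if the rise survives would I attribute it to heat exposure during follicle growth.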